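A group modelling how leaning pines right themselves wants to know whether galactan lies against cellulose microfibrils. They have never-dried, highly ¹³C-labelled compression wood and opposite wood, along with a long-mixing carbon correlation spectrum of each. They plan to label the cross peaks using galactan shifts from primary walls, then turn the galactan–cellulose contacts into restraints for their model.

This galactan sits in compression wood, where it is relatively immobile and disordered even undried. Its lines therefore overlap cellulose, largely defeating mobility selection and INADEQUATE, and contacts remain ambiguous until it is assigned.

In cross-polarisation proton-driven spin diffusion, 30 ms mixing connects carbons mostly within one residue. Hence a galactose C4 slice equals that residue plus background. Galactan-poor opposite wood, recorded identically, approximates the background, giving:

galactose pattern ≈ compression slice − k × opposite slice.

Here k matches the cellulose signals. Evaluate this at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones before interpreting contacts.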